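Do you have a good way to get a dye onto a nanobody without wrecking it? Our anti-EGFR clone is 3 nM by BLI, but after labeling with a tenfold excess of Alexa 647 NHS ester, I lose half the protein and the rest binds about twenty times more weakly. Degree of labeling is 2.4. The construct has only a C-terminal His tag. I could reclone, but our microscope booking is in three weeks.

Yes, add a single C-terminal cysteine and label it with Alexa 647 maleimide, which is feasible in about two weeks. You're probably modifying a lysine in or near the binding site, or the nearby N-terminus, and overlabeling may also explain the protein loss.

Order the primers today, but try gentler NHS labeling while you wait. Use one, two and three equivalents of dye at pH 7.5 to 8 for an hour, aiming for a degree of labeling of 0.5 to 1. If that stains well, you're done. Judge it by cell fluorescence, because unlabeled nanobody can make BLI look reassuring.

For the cysteine route:

1. Add a short flexible linker and cysteine after the His tag by PCR, then express and purify as usual.
2. Reduce at 1 to 2 mg/mL with 1 mM TCEP for 20 minutes on ice. These mild conditions normally spare the buried disulfide, but take more care if your clone has an extra CDR disulfide.
3. Desalt into degassed PBS with 1 mM EDTA at pH 7.
4. Immediately add 1.5 to 2 equivalents of freshly dissolved maleimide dye, and leave for an hour on ice in the dark.
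5. Quench with 1 mM cysteine and run on Superdex 75 to remove dye and dimers. Expect about 0.8 to 1 dye per molecule.
6. Recheck BLI, then stain A431 and EGFR-negative cells at 10 to 50 nM. A hundredfold excess of unlabeled nanobody should block the signal.

Check your cleanup method too, since dye removal columns designed for IgG can retain a 15 kDa protein. Use 7 kDa desalting columns and 3 kDa concentrators.

If neither route is ready, unlabeled nanobody followed by fluorescent anti-His will cover routine fixed-cell imaging.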